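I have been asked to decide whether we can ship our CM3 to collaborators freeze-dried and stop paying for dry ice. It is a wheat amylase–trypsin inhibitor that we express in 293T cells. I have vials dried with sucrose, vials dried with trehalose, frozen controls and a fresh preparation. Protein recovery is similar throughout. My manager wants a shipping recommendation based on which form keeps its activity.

My recommendation depends on having an activity that the fresh protein actually shows. The name suggests amylase or trypsin, but recombinant CM3 can leave both untouched. With zeros everywhere, I could not tell whether drying did any harm. For human-cell CM3, the best lead is α-glucosidase inhibition. Support for it is slim, so I will first require a dose response from fresh material, inhibition by acarbose and none from a mock purification.

The sugars could interfere with a glucosidase, so I will move every sample into the same phosphate buffer at pH 6.8 and remeasure protein. Then I will preincubate serial dilutions with yeast α-glucosidase at 37 °C, add p-nitrophenyl-α-D-glucopyranoside at or below its Km, and track absorbance at 405 nm. Blank-corrected rates relative to buffer will give me the IC50, the dose that halves the rate.

Each form gets a percent retention of 100 × IC50(fresh) / IC50(stored). I will recommend drying if it holds up about as well as freezing, while telling recipients that this does not establish IgE binding or innate immune activity.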